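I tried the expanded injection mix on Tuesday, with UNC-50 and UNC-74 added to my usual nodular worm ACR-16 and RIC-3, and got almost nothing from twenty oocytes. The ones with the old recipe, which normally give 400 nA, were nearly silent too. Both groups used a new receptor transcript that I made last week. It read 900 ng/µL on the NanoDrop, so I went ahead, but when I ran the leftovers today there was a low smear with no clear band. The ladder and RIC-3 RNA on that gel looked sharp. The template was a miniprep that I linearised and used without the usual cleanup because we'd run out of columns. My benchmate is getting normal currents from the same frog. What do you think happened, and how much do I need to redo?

Your new ACR-16 transcript is almost certainly degraded, most likely by RNase A carried over from the miniprep when you skipped the cleanup. The NanoDrop counts fragments and free nucleotides too, so it can still read high. The sharp ladder and RIC-3 clear the gel, and your benchmate's currents clear the frog.

You only need to redo that transcript and the injections. Linearise about 5 µg of plasmid and check that it has cut completely. Treat it with proteinase K (100 to 200 µg/mL with 0.5% SDS, 30 minutes at 50 °C), then phenol/chloroform extract and ethanol precipitate, which needs no columns. Transcribe about 1 µg and look for a sharp band of the right size, heating the sample in formamide loading buffer first. Store single-use aliquots at −80 °C.

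If it smears again, incubate some good RIC-3 RNA for an hour at 37 °C with the template, and separately with your water and buffer, then run a gel to see which needs replacing.

Discard Tuesday's mixes and check the UNC-50 and UNC-74 stocks on a gel too. Then inject both recipes side by side, adding a few oocytes with an old ACR-16 batch if any remains. The expanded mix hasn't had a fair test yet.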